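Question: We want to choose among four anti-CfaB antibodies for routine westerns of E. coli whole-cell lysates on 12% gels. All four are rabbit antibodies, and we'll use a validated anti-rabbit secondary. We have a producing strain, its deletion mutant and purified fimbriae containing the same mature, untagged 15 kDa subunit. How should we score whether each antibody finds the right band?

Best answer: Different secondaries often spoil antibody comparisons, but one will serve all of yours. What needs thought is defining the "right" position in a complex sample when your authentic material is pure. Migration is a property of the molecule and its mixture together, so a position established in isolation may not carry over.

In this case, lysate can retard CfaB enough to put it above the identical purified subunit. A good antibody would then seem to recognise the standard yet bind some larger protein in cells, and you might reject all four.

Define the position with fimbriae spiked into deletion lysate, starting with your first blot. Mix them before adding sample buffer, at about the producer's band strength. Give each antibody four neighbouring lanes: fimbriae alone, spiked deletion lysate, producer lysate and unspiked deletion lysate. Grow both strains alike and load equal cell equivalents. Pass an antibody when its producer band aligns with the spiked band and has no counterpart in the unspiked mutant.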